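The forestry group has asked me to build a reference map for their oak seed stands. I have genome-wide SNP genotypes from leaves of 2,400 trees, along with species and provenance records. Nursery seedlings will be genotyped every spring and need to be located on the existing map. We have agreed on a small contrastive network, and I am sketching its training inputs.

These numbers arise by counting copies of one allele at each site, with one chromosome inherited from each parent. Related oaks thus differ at many sites, usually by one copy. Blanked views never disagree like that, since whatever remains visible matches perfectly. That may be why blanking alone generalizes badly, although the explanation is conjecture. I should expect up to several times the misplacements, even with very aggressive blanking.

My main corruption will be silent one-copy changes. Per view and batch, I'll pick a probability uniformly up to 0.99 and apply it to every site, moving homozygotes to 1 and splitting heterozygotes evenly between 0 and 2. I won't cap it at what inheritance could produce. Then I'll blank sites using a second, independent probability and give missing its own one-hot channel. Other trees serve as negatives.

Oak provenances are often weakly differentiated, where the benefit is less certain. Before delivering anything, I'll compare blanking, flipping and both across random restarts, predicting withheld trees' provenance from their three closest references.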